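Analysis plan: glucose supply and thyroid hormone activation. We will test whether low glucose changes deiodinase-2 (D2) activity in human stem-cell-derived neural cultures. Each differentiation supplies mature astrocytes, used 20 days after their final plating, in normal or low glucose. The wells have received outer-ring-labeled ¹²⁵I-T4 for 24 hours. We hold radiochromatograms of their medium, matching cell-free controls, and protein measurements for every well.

The primary outcome will come from the medium. That readout can miss active D2 in young, precursor-rich organoids, possibly because precursors retain T3, and such tissue calls for sonicates with unlabeled T3 added to compete for deiodinase-3. Our cells are mature astrocytes, which export their T3, so the existing samples are suitable. We will calculate net release as 2 × control-subtracted fraction of counts in T3 × pmol T4 supplied ÷ (mg protein × hours), average replicate wells, and compare glucose conditions within each differentiation.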